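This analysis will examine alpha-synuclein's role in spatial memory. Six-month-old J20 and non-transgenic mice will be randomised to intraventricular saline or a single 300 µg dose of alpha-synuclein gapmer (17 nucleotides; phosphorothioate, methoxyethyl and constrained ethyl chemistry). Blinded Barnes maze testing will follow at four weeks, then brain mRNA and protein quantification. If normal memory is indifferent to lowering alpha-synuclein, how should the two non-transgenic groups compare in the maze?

If normal memory does not depend on alpha-synuclein levels, the two non-transgenic groups should perform alike, with overlapping learning curves, similar errors and path lengths, and the same preference for the target location.

Saline does not control for the oligonucleotide itself, and this chemistry can activate microglia and astrocytes. To separate the groups, however, that response would have to be strong and lasting enough to impair navigation a month after one injection. A 300 µg bolus is within the usual range for mouse brain, the acute effects of dosing pass within hours to days, and mild glial activation need not affect maze performance. Lasting toxicity occurs with some sequences, but nothing here points to it. Inflammation would also be expected to worsen performance, so it is an unlikely source of a false match between groups.

The prediction therefore holds. Similar performance, with a reasonably narrow confidence interval and confirmed mRNA and protein reduction in treated mice, will be read as evidence that normal spatial memory tolerates this degree of lowering.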